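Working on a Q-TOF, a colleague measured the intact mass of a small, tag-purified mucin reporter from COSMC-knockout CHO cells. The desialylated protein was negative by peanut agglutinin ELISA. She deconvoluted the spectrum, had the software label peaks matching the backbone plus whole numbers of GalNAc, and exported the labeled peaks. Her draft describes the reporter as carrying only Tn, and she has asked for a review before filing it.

Reassign the full spectrum with core 1 (Hex1HexNAc1) allowed alongside Tn. Fit each peak to the backbone plus any mixture of 203.0794 and 365.1322 Da units, using average masses instead if the deconvolution reports those. Look especially for small peaks about 162 Da above the Tn ladder.

The draft cannot support “only Tn” because the software was offered nothing else. Removing the chaperone COSMC spares the gene for the synthase C1GALT1, and a little core 1 may persist below the ELISA's detection limit. Some laboratories see this and others do not, so test this batch before changing the conclusion.

An extra hexose on an intact protein does not establish a structure. If one appears, digest the reporter, search both glycans on serine and threonine up to full occupancy, and look for m/z 366.140. Use electron-transfer fragmentation to distinguish core 1 plus Tn from galactosylated core 3, leaving unresolved cases ambiguous. Quote peak ratios as estimates.

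Should the reporter need to lack core 1 entirely, remake it in C1GALT1-knockout cells and measure it again.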